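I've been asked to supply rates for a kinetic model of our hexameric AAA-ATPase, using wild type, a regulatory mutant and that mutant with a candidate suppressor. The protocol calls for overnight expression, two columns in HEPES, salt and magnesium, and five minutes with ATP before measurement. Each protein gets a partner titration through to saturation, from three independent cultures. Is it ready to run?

The first thing anyone would ask is whether there's enough partner for a weak binder, but titrating to saturation covers that.

What nags me is that three different proteins will spend hours in one inherited environment. If their tolerances differ, I'll be measuring distance from their preferred conditions along with everything else. I remember that the photocatalyst deazaflavin looks unduly weak in the DMSO-rich solvent used to dissolve its competitors, because it reacts with that solvent and breaks down sooner.

What do my proteins all have to endure? There's no nucleotide in those column buffers. The mutant could lose stimulation that it is capable of, and the suppressor could seem useless when it can partly restore regulation. I would build both errors into the model, with three cultures agreeing.

In at least one AAA-ATPase, the apparent phenotype can depend on nucleotide during purification, and five minutes with ATP doesn't remove the dependence. ADP might protect fragile variants or stay tightly bound, but that's unsettled. So I'll amend the protocol. Every culture, wild type too, gets divided before lysis, with 1 mM ADP in all buffers for one half and none for the other. I'll measure protein by Bradford. A twentyfold dilution leaves 50 µM ADP, so I'll bring every assay to that level. Then I'll hand over two sets of basal rates, stimulated rates and ratios, each with its own wild-type reference.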